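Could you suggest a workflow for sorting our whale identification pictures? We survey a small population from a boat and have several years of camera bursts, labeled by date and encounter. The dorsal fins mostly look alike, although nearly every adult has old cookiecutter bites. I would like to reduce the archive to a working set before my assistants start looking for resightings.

Make readable detail your test for admission. The usual demand for a close, broadside, complete fin exists because outlines foreshorten. Your evidence is mostly sunken scars, which may be clearer as a whale approaches or leaves. Cutting those pictures risks splitting individuals and inflating your count.

1. Keep readable frames even if they are angled, distant, or finless, including clear views of unmarked whales.
2. Sort by surfacing and animal, then choose the best picture of each body region per side and angle.
3. Rate focus 1, 4, or 9 and contrast 1, 3, or 9, from best to worst. Their sum grades scar pictures: 2–4 is excellent, 5–7 good, 10 fair, and 12 upward poor.
4. Score angle and fin visibility separately, for fin matching only.
5. Accept matches when two examiners agree, with a conspicuous feature and, for plain fins, multiple body marks.

No best angle has been established, so follow known scars through several bursts to see where they stop being readable. Any capture-recapture analysis needs its own subset, chosen on consistent quality criteria regardless of markings.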